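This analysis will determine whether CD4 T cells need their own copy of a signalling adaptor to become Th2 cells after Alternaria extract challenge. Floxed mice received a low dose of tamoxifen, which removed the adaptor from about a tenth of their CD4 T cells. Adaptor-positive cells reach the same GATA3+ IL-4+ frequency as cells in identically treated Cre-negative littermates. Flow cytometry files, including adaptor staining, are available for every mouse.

Th2 differentiation feeds on IL-4 made by the responding cells, so widespread deletion can deprive undeleted cells of it and conceal an intrinsic defect. Here, nine tenths of the cells are intact and respond normally. They are valid internal controls, and mixed chimeras are unnecessary.

We will gate live single CD4+ T cells, divide them by adaptor staining, and compare GATA3+ IL-4+ frequencies using a paired test across mice. We will report the difference with its confidence interval and interpret a deficit in deleted cells as cell-intrinsic.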